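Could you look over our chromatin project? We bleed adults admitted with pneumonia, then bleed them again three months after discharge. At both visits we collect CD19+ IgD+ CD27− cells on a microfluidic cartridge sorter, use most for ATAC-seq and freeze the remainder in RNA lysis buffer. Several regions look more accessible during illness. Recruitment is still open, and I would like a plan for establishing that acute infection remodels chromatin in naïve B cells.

Most people would run a paired test and cite the post-sort purity. Pairing, however, cannot control for a cell mixture that changes between visits. Memory cells can sit inside your gate, their share may shift with illness, and they bring their own chromatin. They will also pass any purity check that reuses the sorting markers.

The problem may be small. Fluorescence sorts appear largely unmutated in healthy adults, although the equivalent computational gate on CITE-seq protein counts can hold around 30% memory. Nobody knows why, and findings vary among labs, so let your lysates decide.

First, sequence B cell receptors from every patient at both visits. This matters more than anything below. Expect IgM/IgD with essentially no mutations. Score each sequence, since a couple of changes prove little, whereas a dozen suggest memory even without class switching. Do not treat read shares as cell shares, because plasmablasts contribute disproportionately.

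Second, compare the memory-like fraction between visits. If it is negligible at both, proceed with your paired test and leave the sort alone.

Third, for new recruits, stain CD19, IgD, IgM, CD27 and CD38, count IgD− CD27− cells separately and record your definitions.

Fourth, consider refinement only if the receptors reveal contamination. Inspect CD20 versus CD24, followed by CD21 versus CD24, and enclose the dense CD20-low/mid, CD24-low/mid, CD21-mid cloud with polygons. Trial this at both visits, because it sacrifices many cells and drops CD21-low cells you may care about. Its support is purely computational, and you should expect most contaminants to remain.

Finally, repeat the receptor comparison after any refinement, as narrower gates cannot be trusted to equalise the visits. Where contamination differs, refit the paired model with it as a covariate, or verify the accessibility changes in single cells, before claiming remodelling.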